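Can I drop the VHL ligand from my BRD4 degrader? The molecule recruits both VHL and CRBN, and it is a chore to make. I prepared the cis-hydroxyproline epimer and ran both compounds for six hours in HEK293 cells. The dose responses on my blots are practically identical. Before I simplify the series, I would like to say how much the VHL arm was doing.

Those blots leave it unresolved. The epimer can reach higher levels inside cells, so extra degradation through CRBN can hide a substantial VHL contribution. Titrate the unchanged parent in matched wild-type and VHL-knockout cells, and read VHL's contribution from the loss of potency and rate.

Also measure CRBN tracer displacement for both compounds in live and lysed cells, at times bracketing six hours. Calculate IC50(live)/IC50(lysed). Equal lysed values with a lower ratio for the epimer suggest greater exposure. Evidence for this effect is limited, so test your own pair before dropping anything.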